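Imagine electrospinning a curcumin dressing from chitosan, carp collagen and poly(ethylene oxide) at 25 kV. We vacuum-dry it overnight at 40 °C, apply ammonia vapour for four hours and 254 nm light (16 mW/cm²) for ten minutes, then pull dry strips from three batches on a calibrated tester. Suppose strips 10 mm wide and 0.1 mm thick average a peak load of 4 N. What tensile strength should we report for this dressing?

The loaded cross-section is 10 mm by 0.1 mm, or 1 mm², so a 4 N peak corresponds to 4 MPa. What needs weighing is whether the processing makes that number unrepresentative of your dressing.

The ultraviolet dose is 16 mW/cm² for 600 seconds, or 9.6 J/cm², which is roughly 20 µmol of photons per square centimetre. A porous mat this thick might weigh roughly 3 mg/cm² and contain a few tens of micromoles of polymer repeat units in that area. Those amounts are comparable, but chitosan and poly(ethylene oxide) absorb weakly at 254 nm, collagen has few aromatic residues, and only a small fraction of absorbed photons break a backbone. Curcumin absorption and fibre scattering also concentrate the exposure near the surface. Some scission, crosslinking and curcumin bleaching are plausible, but destruction throughout the mat is unlikely.

Ammonia has at most roughly 10 µmol/cm² of protonated chitosan amines to neutralise, whereas a millilitre of concentrated solution holds over 10 mmol. It should not run out, and four hours is ample for penetrating 0.1 mm of open fibres. Proton transfer is fast, while hydrolysis of peptide and glycosidic bonds by this weak base is very slow at room temperature. The main outcome is the intended conversion of chitosan to its insoluble form. More importantly, both treatments are part of making the dressing, so any change they cause properly belongs in its measured strength.

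Porosity means that the fibres themselves carry more stress than the calculation suggests, perhaps several times more. That would matter for a claim about single fibres, but the overall cross-section is the conventional basis for a mat.

Report 4 MPa as the nominal dry ultimate tensile strength of the finished, ammonia- and ultraviolet-treated dressing, with the spread across your three batches.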